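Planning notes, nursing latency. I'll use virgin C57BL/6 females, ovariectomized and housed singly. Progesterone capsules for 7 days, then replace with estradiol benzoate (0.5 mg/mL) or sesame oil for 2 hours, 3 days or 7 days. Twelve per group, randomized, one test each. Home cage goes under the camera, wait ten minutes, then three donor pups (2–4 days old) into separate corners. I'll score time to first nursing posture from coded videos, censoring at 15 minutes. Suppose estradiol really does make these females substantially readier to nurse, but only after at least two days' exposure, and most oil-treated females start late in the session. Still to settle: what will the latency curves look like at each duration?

Let's draw the fraction not yet nursing against time, stepping down from one and ending at 15 minutes. Most oil females start late, so their curves stay high and then fall, leaving plenty of room to see an earlier onset. Censoring a few slow animals won't hide that.

Could unfamiliar pups make this a test of anxiety? Stress would have to swamp the nursing response or differ greatly between treatments. We're testing in the home cage, all females meet equally unfamiliar pups, and virgin C57BL/6 females generally accept them readily, so neither seems likely.

We should also consider that the two-hour animals have just had their capsules exchanged and are only beginning progesterone withdrawal. That may slow them, but their oil controls share both conditions, so we compare within each duration.

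At two hours, then, we expect overlapping estradiol and oil curves, both falling late, perhaps with extra censoring. At three and seven days, the estradiol curves should fall clearly earlier than their oil controls, with shorter median latencies and probably fewer censored females. With twelve per group the steps will be coarse, and nothing we've assumed requires a larger effect at seven days than at three.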